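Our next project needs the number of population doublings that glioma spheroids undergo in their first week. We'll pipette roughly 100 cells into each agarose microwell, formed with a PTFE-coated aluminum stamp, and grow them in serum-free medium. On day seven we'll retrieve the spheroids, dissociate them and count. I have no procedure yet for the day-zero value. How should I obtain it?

Both ends of a growth ratio must describe the same population, and yours assembles itself only after sliding down a stamped surface. Pulling a stamp from something soft can leave it ragged. Ragged surfaces catch things by shape alone, so the group that assembles may be smaller than the group dispatched.

Your final count covers only the spheroid, so the first must too. If 100 cells went in and 50 gathered, using 100 would erase a whole doubling, and the line would seem to grow more slowly than it does. A compact spheroid would give you no warning.

Losses that large are possible. Agarose damaged during mold removal can strand 10–50% of the cells despite a coated stamp, and most are still there three days later. The range is too loosely established to serve as a correction, so take the pipetted number as a ceiling and measure beneath it.

Keep the suspension stirred and count about ten trial dispenses. Choose a starting time after clustering but before much division. At that time, image fluorescently labeled cells in several spare wells from every casting, covering the full height of the wall. Your day-zero value is the number delivered less the number lying outside the aggregate. Check it against nuclear counts in a few early aggregates, and report it beside the seeded number, with its standard deviation, the number of wells and the time.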